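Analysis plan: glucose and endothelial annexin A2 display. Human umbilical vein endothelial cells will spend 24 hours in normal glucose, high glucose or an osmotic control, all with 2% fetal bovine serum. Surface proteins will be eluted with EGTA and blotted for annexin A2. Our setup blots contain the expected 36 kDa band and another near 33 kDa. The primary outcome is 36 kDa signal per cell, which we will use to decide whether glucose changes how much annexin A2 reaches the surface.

In serum, two activities can trim surface annexin A2 to about 33 kDa: plasmin and a chymotrypsin-like enzyme, probably serum-derived, which may dominate. Blocking one leaves the other cutting, so altered cleavage could masquerade as altered display. Every arm will therefore receive fresh 30 µM chymostatin plus 0.66 µM α2-antiplasmin from time zero. Because the supporting evidence is qualitative and from one cell line, we will include uninhibited and single-inhibitor wells. We will compare glucose conditions only once a C-terminal antibody shows barely any signal below 36 kDa with the pair.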